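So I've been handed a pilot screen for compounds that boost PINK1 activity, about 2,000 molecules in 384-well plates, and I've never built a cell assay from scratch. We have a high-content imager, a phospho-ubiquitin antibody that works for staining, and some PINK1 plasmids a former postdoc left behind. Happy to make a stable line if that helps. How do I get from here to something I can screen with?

I'd screen endogenous PINK1, using phospho-ubiquitin staining after a weak mitochondrial insult. Skip the plasmids, because overexpression can activate the pathway by itself and hide enhancers. Try U2OS or HeLa cells, and make a stable Parkin line if the signal needs amplifying.

Seed about 2,000 cells per well overnight. Titrate CCCP from 0.5 to 20 µM for one to four hours, and choose a condition giving about 20% of the maximum signal. Fix in 4% formaldehyde, permeabilize, and stain for phospho-ubiquitin, HSP60 and nuclei. Measure mitochondrial phospho-ubiquitin per cell, confirming that PINK1 knockout or knockdown removes it.

Next, run plates of low-dose and full-dose controls on three separate days, aiming for a Z′ around 0.5 or better. If it falls short, check dispensing and edge effects first. Reserve one antibody lot and one frozen cell batch for everything.

Screen at 10 µM in duplicate, adding compounds two hours before CCCP and keeping DMSO matched and below 0.5%. That is about 14 plates, each with both controls.

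Retest wells more than three robust standard deviations above the low-dose control, excluding those with substantial cell loss. Many hits will simply be mitochondrial poisons, so run dose responses without CCCP and with TMRM too. Keep compounds that boost the signal, need PINK1 and leave membrane potential intact.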